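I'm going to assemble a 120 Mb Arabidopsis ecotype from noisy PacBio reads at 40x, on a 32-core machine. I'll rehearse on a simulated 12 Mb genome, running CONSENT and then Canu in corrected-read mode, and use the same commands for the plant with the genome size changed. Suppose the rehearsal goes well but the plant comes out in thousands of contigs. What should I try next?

Your pipeline joins stages from different packages, and the only check on their fit is a miniature problem. A tool can tolerate unfamiliar input on an easy task and fail with it on a harder one, so passing the rehearsal doesn't clear the combination.

CONSENT followed by Canu behaves just this way. It costs little on a small simulated genome, yet around 100 Mb it can shorten NGA50 by a factor of roughly 13 to 30, and real reads may yield only two-thirds of the expected length. Canu is probably filtering out reads or overlaps that still carry errors, although that hasn't been established. Trusting the rehearsal, you might blame your DNA and remake a perfectly good library.

Give Canu the raw reads and let it correct them itself, before touching any parameters. I would do that from the outset. Try miniasm as well, which may assemble those same CONSENT reads well, but set it beside miniasm on raw reads followed by polishing, because correction sometimes fragments its assemblies too. Rank these complete pipelines on the plant reads themselves, checking contiguity, base accuracy, and whether contigs longer than 50 kb add up to about 120 Mb.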